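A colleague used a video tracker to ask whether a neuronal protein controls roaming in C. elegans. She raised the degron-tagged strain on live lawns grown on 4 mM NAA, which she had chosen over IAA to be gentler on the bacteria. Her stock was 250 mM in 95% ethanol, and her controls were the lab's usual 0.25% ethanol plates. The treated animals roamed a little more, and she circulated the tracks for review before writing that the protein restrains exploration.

First repeat the tracking as a small pilot on both IAA and water-dissolved K-NAA, the potassium salt of NAA, with solvent controls and untagged animals for each. These auxins can produce different phenotypes, and neither wins consistently, so a modest shift on one formulation is insecure.

Choosing NAA did not necessarily protect the food. Near 4 mM, either free acid delivered in ethanol tends to support less bacterial growth than K-NAA, and worms change their movement when food is scarce. Set up the pilot as follows.

1. Dissolve K-NAA in water at 250 mM and keep it at 4°C. Add it to agar cooled to about 50°C, using 4 mL per liter for 1 mM or 16 mL for 4 mM. Its control is plain agar.

2. Begin both auxins at 1 mM. Measure the target at 0, 30, 60 and 120 minutes, and increase the dose only if too much remains.

3. Match the ethanol controls using stock ethanol percentage × final auxin concentration ÷ stock auxin concentration. The original plates held 95 × 4 ÷ 250 = 1.52%, about six times as much as their controls.

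4. Seed plain, ethanol-only and auxin plates identically, and inspect them before adding worms. The lawn effect rests on thin, qualitative evidence, so include K-NAA with matched ethanol to distinguish solvent from chemical form. If lawns are unequal, reduce the dose, use K-NAA or provide equal portions of concentrated bacteria.

5. With a fluorescent tag, divide the background-subtracted signal in the relevant neurons by the untreated mean. Whole-worm values include gut autofluorescence and can understate the loss. Compare untreated animals with and without TIR1 too, since the receptor alone can remove some protein.

The claim becomes credible if depleted animals still roam more on equal food while the controls do not.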